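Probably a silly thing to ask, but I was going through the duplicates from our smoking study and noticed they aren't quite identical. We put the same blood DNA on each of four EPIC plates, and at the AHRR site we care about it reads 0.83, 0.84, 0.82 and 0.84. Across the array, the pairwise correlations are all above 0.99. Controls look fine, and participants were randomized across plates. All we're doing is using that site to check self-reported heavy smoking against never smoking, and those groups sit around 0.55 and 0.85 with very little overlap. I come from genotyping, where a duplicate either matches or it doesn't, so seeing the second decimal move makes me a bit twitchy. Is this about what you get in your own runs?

Yes, that is normal for EPIC, and your replicates agree very well. A beta value estimates the methylated fraction of many DNA molecules from two fluorescence intensities, so movement of 0.01 to 0.02 is expected. Genotyping intensities wobble too, but calling a genotype hides it.

Your replicate standard deviation is about 0.01, against a gap of 0.30 between groups, and randomization keeps small plate shifts from tracking smoking status. Nothing needs rerunning.

For the smoking check, I'd do the following:

- Set a cutoff near 0.70, and treat values within about 0.03 of it as indeterminate.
- Check sample identity before calling a clear mismatch misreporting. The array's SNP probes can be compared with any genotypes you hold.
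- Consider past smoking in anyone with an intermediate value, since AHRR methylation recovers over years after quitting.

Report the four values as your between-plate precision and carry on.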